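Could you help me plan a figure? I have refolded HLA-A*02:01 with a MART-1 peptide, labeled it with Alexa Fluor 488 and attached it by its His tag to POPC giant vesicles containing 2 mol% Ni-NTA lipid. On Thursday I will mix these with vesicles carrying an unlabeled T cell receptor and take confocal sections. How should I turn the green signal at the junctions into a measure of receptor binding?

Most people would first average all the bright junctions. That can overstate binding, because such HLA preparations can stick vesicles together and accumulate between them without receptor. Begin by imaging HLA vesicles alone at Thursday's loading. Subtract background and calculate R = I(contact) / [I(free A) + I(free B)], where the denominator adds the two vesicles' noncontact intensities. Mere overlap gives 1, and any excess is your self-binding baseline. Then mark the receptor vesicles with a red lipid dye, and report HLA–receptor and HLA–HLA junctions separately alongside that baseline.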